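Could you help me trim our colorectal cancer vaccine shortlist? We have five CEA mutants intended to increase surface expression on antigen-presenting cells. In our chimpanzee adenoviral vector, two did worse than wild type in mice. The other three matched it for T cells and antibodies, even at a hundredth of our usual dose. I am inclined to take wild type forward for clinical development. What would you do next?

A strong adenoviral vector can make a better antigen look ordinary in mice, even when heavily diluted. Lowering the dose reaches fewer cells, but each may still make plenty of antigen. That mechanism is a hypothesis and the evidence is narrow, so give your three tied mutants a direct test.

1. Put them and wild type into mRNA lipid nanoparticles. Pilot wild type at 1.5 µg, primed and boosted intramuscularly, seeking a clear response well short of the vector's. This weaker setting matters most.
2. Begin with ten mice per group, adding more to allow for three comparisons. Measure responses against wild-type CEA and calculate fold differences with confidence intervals.
3. Transduce monocyte-derived dendritic cells from about six people, testing every vector in every donor. Read surface CEA and viability after 48 hours, since mouse cells can miss a human effect.
4. Advance reproducible winners that are no worse in your vector, and abandon mutants when these tests also exclude a useful gain.

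Finally, confirm folding with conformation-specific antibodies, and test tumour protection in the intended vector.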